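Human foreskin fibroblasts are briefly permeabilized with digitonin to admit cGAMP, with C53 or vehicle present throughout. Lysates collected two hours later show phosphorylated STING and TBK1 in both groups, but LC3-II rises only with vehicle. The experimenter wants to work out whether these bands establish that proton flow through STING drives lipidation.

These bands arise as STING passes through the Golgi to vesicles, where most lipidation occurs. Losing LC3-II could therefore mean failed travel or a blocked pore. C53 present from the outset can cause both, and the resulting pre-Golgi puncta still activate TBK1, so phosphorylation cannot distinguish them.

It follows that travel must come first. Deliver cGAMP alone, then add C53 at the imaged Golgi peak, usually 30–60 minutes, before LC3 puncta develop. Verify Golgi arrival and departure confocally. Because findings vary among laboratories, also check whether your original treatment stalls STING.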